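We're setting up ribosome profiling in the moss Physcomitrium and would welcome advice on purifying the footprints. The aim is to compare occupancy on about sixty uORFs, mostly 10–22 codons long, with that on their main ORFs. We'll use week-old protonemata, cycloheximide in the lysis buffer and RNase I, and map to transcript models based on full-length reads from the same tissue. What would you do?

Poor leader annotation is the usual anxiety outside Arabidopsis, but your full-length transcripts should deal with it.

Take care over the boundaries of what you keep. You need equal recovery from two kinds of region, and a purification built around the typical molecule can shortchange whichever region is rich in atypical ones. What remains may still look excellent.

Footprints come in two sizes: about 28–36 nt when the ribosome's A-site is filled, and about 21–25 nt when it is apparently empty. The smaller ones occur even with your inhibitor. In Arabidopsis and maize they can be concentrated at starts, across roughly the first 25 codons and at stops. Your uORFs have essentially no other positions, so losing those reads could lead you to describe them as underused.

The familiar 27–36 nt cut therefore probably lowers uORF-to-main-ORF ratios, though it may not lower them much. Most of the evidence is one lab's, other datasets are mixed, and in moss I can only suspect it.

To settle it, take about 20–38 nt from the monosome fraction. For each read length, plot both ends around stop codons, looking for two classes with a common 5′ end and 3′ ends some 8–12 nt apart. Make sure the short class is periodic. Don't be put off if it is small, as its share ranges from minor to about half, for unknown reasons. Finally, work out per-codon ratios from long reads and from both classes, and use the difference as your measure of the bias for each uORF.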